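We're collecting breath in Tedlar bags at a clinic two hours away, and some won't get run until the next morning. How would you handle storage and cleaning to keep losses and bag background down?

Overnight storage is workable for many breath VOCs, but aim to run everything within 24 hours, ideally within 10.

1. Before use, fill and evacuate each bag three to five times with high-purity nitrogen. For used bags, add a few hours filled at 45 to 50 °C, if the fittings allow, then flush again.
2. Blank the bags after holding nitrogen overnight, and retire any with carryover. Expect phenol and N,N-dimethylacetamide from the film, and avoid them as markers.
3. Fill to about 80%, using the same volume each time, because underfilled bags lose proportionally more to the walls.
4. Transport them in a dark, rigid box at room temperature, away from sanitizer and fuel. Chilling causes condensation, which removes polar compounds.
5. Warm each bag to about 40 °C for 15 to 20 minutes before analysis, use a heated line, and flush it promptly afterwards.

Send a nitrogen blank, a clinic air sample and a humidified standard with each batch. Record storage times, and spread patients and controls evenly between same-day and next-day runs.

Before starting, measure spiked breath at 0, 6 and 24 hours. If your targets fall by more than about 20%, transfer samples to sorbent tubes at the clinic, provided you have thermal desorption. Ammonia and amines store poorly and are best measured directly.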